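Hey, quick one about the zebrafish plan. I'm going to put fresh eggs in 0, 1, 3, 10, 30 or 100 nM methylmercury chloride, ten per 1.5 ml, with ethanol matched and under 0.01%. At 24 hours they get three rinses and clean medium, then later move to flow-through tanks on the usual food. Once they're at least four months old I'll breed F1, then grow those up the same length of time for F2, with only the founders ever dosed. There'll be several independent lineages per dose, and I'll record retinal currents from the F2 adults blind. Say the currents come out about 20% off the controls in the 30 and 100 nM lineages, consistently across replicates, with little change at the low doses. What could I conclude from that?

The obvious reading is that early methylmercury exposure changes retinal function two generations later, with an effect detectable at 30 nM and above.

What could undo that is the F2 having been exposed themselves. Dosing the founder embryos also exposes the germ cells that become F1, but because fish eggs develop outside the mother, F2 is the first generation with no direct exposure. Could mercury itself carry over? Even complete uptake at 100 nM gives only about 3 ng of mercury per embryo. That is diluted by several hundredfold growth, only a small share enters each egg, and the whole process repeats in F1. What reaches F2 would be negligible beside the traces in ordinary food. Independent lineages make a family quirk unlikely, and matched ethanol and blind recording cover solvent and observer effects.

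So the reading holds. With lineage as your unit of replication, you could conclude that founder exposure at 30 and 100 nM causes a transgenerational change of about 20% in retinal currents, though the mechanism of inheritance would remain open.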